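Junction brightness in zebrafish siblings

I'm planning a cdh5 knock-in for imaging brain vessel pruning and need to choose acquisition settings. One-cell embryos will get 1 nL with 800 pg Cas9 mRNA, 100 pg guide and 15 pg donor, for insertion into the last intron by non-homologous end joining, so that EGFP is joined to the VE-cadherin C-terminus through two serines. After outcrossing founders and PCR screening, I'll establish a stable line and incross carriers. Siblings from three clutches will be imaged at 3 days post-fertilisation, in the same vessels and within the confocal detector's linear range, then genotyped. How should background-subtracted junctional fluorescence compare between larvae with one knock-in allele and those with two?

Let's count fluorophores. Each tagged VE-cadherin carries one EGFP and is made from the native promoter. With similar total cadherin at the junction, we have about half the molecules labelled in heterozygotes and all of them in homozygotes.

What else could the insert do? Donor sequence might reduce splicing or transcript stability, and EGFP might change protein turnover. But if each tagged allele yields, say, 70% of normal, we compare 0.7 with 1.4 and still get two. To shift the ratio much, we need strong competition from untagged protein or defective junctions in homozygotes. The linker is short, but C-terminal fusions generally preserve catenin binding and junctional targeting, so neither is likely.

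The injected Cas9 and donor can also leave mosaicism and stray insertions. Establishing a stable, screened line removes the mosaicism and segregates away most stray copies, which would rarely label junctions anyway.

We should therefore expect two-allele larvae to be about twice as bright after background subtraction. We set laser power and gain on the brightest siblings, putting junction peaks at roughly 70% of the linear range, check that heterozygotes sit clearly above background, and keep those settings throughout.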